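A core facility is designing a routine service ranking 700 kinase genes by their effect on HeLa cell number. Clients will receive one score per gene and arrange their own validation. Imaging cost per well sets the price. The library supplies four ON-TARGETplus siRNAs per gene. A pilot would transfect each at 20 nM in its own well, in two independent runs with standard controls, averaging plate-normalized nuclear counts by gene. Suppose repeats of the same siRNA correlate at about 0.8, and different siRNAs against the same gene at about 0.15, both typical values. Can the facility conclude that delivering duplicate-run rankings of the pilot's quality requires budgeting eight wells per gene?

Besides silencing its target, each siRNA represses other transcripts through its seed sequence, and cell number responds to many of them. ON-TARGETplus chemistry reduces this activity, but the correlations show that sequence-specific effects still dominate. With single-well variance set to one, about 0.15 is shared by siRNAs against the same gene, 0.65 is reproducible but specific to the siRNA, and 0.20 is run noise.

Averaging four siRNAs over two runs leaves an error variance of 0.65/4 + 0.20/8, or about 0.19. The score then correlates with the shared gene effect at about 0.67. A single run gives 0.64, so most of the quality comes from averaging sequences.

That averaging need not occupy separate wells. Pooling the four siRNAs at 20 nM total lowers each seed to 5 nM while all four still act on the intended transcript. Duplicate runs would then cost two wells per gene. Pooling loses the ability to compare individual siRNAs, but clients receive only one score and do their own validation. Total RNA and lipid are unchanged, so it should add no general transfection toxicity.

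If a pool simply behaves as the mean of its members, its duplicate error variance is 0.65/4 + 0.20/2, or about 0.26, giving a correlation of 0.60 at a quarter of the imaging cost. Real pools could close that gap if potent members compensate for weak ones, though findings on whether pools rank genes equally well vary between labs. They could also do worse if seed effects remain near saturation at 5 nM. Simple averaging is an assumption, and a pilot containing only individual siRNAs cannot test it.

The facility therefore cannot conclude that eight wells are required, and doing so risks budgeting up to four times the necessary imaging. It should add duplicate pools to the pilot and, before setting the price, compare how well both formats recover kinases independently known to affect HeLa growth, since agreement between the formats would partly reflect their shared seeds.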